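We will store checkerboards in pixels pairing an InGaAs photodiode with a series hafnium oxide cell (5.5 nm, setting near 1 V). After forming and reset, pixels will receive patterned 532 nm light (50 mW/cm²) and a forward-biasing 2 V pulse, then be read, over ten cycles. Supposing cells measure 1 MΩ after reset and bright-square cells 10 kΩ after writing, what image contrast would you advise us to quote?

The polarity of the write pulse is the critical detail. A forward-biased photodiode conducts in darkness, so it cannot make writing depend on light. For a dark pixel to survive, the diode would have to drop more than half of the 2 V pulse. At the roughly 2 µA drawn by a 1 MΩ cell, an InGaAs junction drops only a few tenths of a volt. That leaves roughly 1.7 V across the oxide, well above its 1 V setting threshold.

Dark-square cells should therefore also switch to about 10 kΩ, giving a contrast near 1:1 and no stored checkerboard. The tempting 100:1 figure compares reset with written cells and should be quoted only as the memory's resistance window. Ten cycles would simply repeat the uniform write.

Redesign the write so that the diode is reverse-biased, with dark current well below 1 µA and enough photocurrent to set the cell. Confirm that a pulse in darkness leaves cells unchanged, then quote contrast from dark and bright squares measured after the same pulse.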